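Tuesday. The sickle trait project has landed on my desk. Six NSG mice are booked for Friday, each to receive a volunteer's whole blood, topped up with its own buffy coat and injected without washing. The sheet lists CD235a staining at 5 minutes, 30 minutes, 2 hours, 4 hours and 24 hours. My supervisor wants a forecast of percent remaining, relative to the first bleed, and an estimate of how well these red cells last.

What will that first tube actually represent? Human cells start disappearing from mouse blood almost immediately, so I'll be dividing by an already depleted value. With all those leukocytes and no wash, I should expect a rebound, probably from sequestered cells being released. My forecast is therefore a climb straight from 100%, values above baseline at 2 and probably 4 hours, and hardly anything on Saturday. The dip will have happened before I start looking. I can't justify a peak value from such limited evidence, least of all for this donor.

That curve won't tell me how much of the dose survives. I need about 20 µl of washed fluorescent mouse red cells in each syringe, with some mixture saved for the cytometer. Recovery will be human events per tracer event in the bleed, divided by the same quantity in the saved mixture. I'll check that the tracer stays flat and request a pilot with rapid bleeds starting at 1 minute.

For judging the red cells themselves, I'll propose leukoreduced cells at matched doses, so that rebound cannot hide clearance.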